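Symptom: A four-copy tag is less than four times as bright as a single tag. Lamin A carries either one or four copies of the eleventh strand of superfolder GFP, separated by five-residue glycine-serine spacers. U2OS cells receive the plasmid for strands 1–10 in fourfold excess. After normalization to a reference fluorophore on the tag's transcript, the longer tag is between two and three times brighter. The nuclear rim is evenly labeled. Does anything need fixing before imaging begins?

Signal arises when a strand binds the large fragment and the assembled protein matures. Each added strand offers another binding site, but even good arrays give less than a proportional increase in brightness.

A real defect shows up when extra copies add almost nothing despite spacers and excess partner. Native mNeonGreen3A repeats behave this way, probably because their hydrophobic residues stick together. They call for trimming each strand and screening the variants as arrays.

This tag, however, comes from superfolder GFP, whose native strand works well in repeats. Two to three times the single-copy signal is the expected return on four copies, so keep the strand and spacers as they are and begin imaging.

Continue supplying excess large fragment, with total DNA constant across comparisons. To report the gain, take the median ratio of green to reference signal in cells expressing the large fragment, and divide the four-copy value by the single-copy value. Check the brightest cells for aggregates, as you would with any fusion.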